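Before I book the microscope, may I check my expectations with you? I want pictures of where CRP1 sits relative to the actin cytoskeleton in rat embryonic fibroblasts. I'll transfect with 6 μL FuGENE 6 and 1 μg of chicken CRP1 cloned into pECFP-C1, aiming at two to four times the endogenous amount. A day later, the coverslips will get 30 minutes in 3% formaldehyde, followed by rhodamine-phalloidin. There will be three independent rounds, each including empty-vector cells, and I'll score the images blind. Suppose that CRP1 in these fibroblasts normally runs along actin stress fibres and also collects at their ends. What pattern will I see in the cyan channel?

You should see cyan lines running along the stress fibres, matching the rhodamine-phalloidin pattern, with brighter patches at the fibre ends where they meet focal adhesions. Expect some diffuse cytoplasmic signal too, and perhaps a little in the nucleus.

I do wonder about the tag, since CFP, at roughly 27 kDa, is slightly larger than CRP1 itself. To change the picture, though, it would have to cover the binding surfaces or stop the LIM domains from folding. Your vector puts it at the N-terminus on a short linker, and both CFP and LIM domains fold as independent units. LIM proteins generally tolerate terminal tags well, so I see no particular reason to expect mistargeting. Two to four times the endogenous level is also modest, and any excess should mostly add haze without hiding the fibres.

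The empty-vector cells should show diffuse cyan throughout the cytoplasm and nucleus, making the enrichment on fibres easy to score. Formaldehyde preserves both the CFP signal and phalloidin binding, so I would book the microscope.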